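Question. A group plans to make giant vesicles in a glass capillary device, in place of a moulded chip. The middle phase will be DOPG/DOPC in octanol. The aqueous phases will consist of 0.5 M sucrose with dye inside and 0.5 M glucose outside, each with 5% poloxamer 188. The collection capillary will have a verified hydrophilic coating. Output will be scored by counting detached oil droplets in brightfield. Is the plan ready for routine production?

Model answer. Oil wetting the collection wall is the familiar failure, but the coating deals with that.

The weaker point is that a heavily stabilised shell must shrink to a very thin film, with success judged from a by-product. Additives that gather at interfaces can endanger such a transition, possibly by setting up tension gradients, and the by-product appears whether the film survives or not.

Here the additive is poloxamer and the by-product is octanol. On chips, 5% poloxamer without glycerol can rupture vesicles during dewetting, although outcomes vary between labs from near-complete loss to reliable production, for untested reasons. In capillaries this is only a suspicion, but if it happens, the group will record burst vesicles as successes.

The plan therefore needs a pilot batch. Include a fluorescent membrane label and count intact, dye-filled vesicles. Good retention justifies keeping 5%. Sparse vesicles, free oil and a bright background call for trying 0.1% w/v outside and 0.02% inside.

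If oil caps then remain, try gently confining the droplets at a mean speed near 1 mm/s, or increasing lipid concentration or negative charge. After that, try 2,000 × g for one minute. These settings come from a single chip setup, so repeat the fluorescence count after each change.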